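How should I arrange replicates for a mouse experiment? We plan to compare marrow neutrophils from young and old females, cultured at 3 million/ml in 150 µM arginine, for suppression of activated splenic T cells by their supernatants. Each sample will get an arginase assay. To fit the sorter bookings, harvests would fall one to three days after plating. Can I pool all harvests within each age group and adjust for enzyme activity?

Your bookings would vary how long each medium is conditioned. Where a rapidly released product competes with gradual nutrient loss, that interval can reverse the effect, so samples of different duration aren't replicates. Enzyme activity won't correct for it, because it reports a rate under optimal conditions and not the amount consumed. Pooling could average stimulation and suppression to nothing, or create an age effect if old mice got the longer slots.

The warning comes from human neutrophils, whose small T cell stimulant is out within minutes. Their arginase-rich supernatants can still boost proliferation at 24 hours, and turn suppressive at around 48 to 72. Mouse neutrophils differ in arginase expression, so neither the reversal nor its timing can be assumed.

Run a pilot in both ages with harvests at 0.5, 24, 48 and 72 hours, each with and without 1 mM nor-NOHA from plating. Include inhibitor-only wells and measure arginine. Then fix the conditioning times, book young and old mice together, count each mouse as one replicate, and compare ages only at matching times.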